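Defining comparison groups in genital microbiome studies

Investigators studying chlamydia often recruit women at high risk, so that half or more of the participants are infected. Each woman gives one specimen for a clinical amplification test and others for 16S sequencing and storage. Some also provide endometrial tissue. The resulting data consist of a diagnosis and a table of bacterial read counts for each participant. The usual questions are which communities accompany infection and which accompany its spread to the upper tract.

In such cohorts, chlamydial reads in test-negative women may mostly represent missed infections. Dismissing them because the diagnostic has a better detection limit overlooks sampling. Swabs and sites differ, and at low burden the diagnostic tube may receive too few organisms. Accepting its result then leaves infected women among the controls.

Begin by estimating the infected fraction of negatives:

p(1−Se)/[p(1−Se)+(1−p)Sp]

Here p is prevalence, Se is clinical sensitivity and Sp is specificity. A highly specific test with 95% sensitivity leaves about 9% of negatives infected at 67% prevalence, but only 0.3% at 5% prevalence. Calculate a range using several plausible sensitivities.

Before fixing the groups, search all libraries for Chlamydia trachomatis variants, bearing in mind that vagina-specific databases may be unable to assign them. If the share of negatives with reads fits the calculated range, diagnostic misses are a sufficient explanation. Contamination remains a leading candidate when prevalence is low, blanks hold comparable reads, or reads track high-burden neighbors.

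Confirm each discordant case by replicate, pathogen-specific qPCR on separately extracted cervical material, and on endometrial material where available. Most can be expected to confirm, although this expectation rests on little evidence. Blanks and women negative by both methods provide the check, since similar positivity in those women would undermine the result. Confirmation shows that DNA is present without proving viability.

Reclassify confirmed women as infected, and preserve the original labels for a sensitivity analysis. Determine endometrial status separately. When it cannot be resolved, retain the woman in comparisons of infected and uninfected participants, but omit her from analyses of upper-tract spread.

The correction runs in one direction only. Sequencing can miss a third or more of chlamydial infections, so absent reads never overturn a positive diagnosis.

Finally, verify that read abundance increases with qPCR burden among infected women. A moderate rank correlation is all that should be expected.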